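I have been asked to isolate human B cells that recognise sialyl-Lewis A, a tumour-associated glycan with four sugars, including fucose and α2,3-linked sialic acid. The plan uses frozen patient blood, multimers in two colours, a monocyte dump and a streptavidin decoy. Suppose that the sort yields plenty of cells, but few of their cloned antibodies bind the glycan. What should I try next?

Every gate would have established that the glycan was bound, without establishing what held it. When one marker has several possible partners, all their signal gets attributed to the partner I had in mind. Chromatin mapping has this problem with MPP8, a protein used to track the HUSH complex, which also sits on DNA without HUSH.

For me, the intended partner is the B cell's antibody, and the alternative could be a Siglec, a receptor for sialic acid. Group B Streptococcus capsule multimers seem to bind some B cells that way, getting through the same controls. If mine do too, sorting more would mostly buy more irrelevant antibodies. I can't assume so for a different glycan, and weak antibody affinity could also explain the failure.

I'll borrow the streptococcal method as a test. One aliquot gets 10 µg/mL anti-Siglec-9 before the multimers, others get different Siglec blockers, and one stays unblocked. All get an unrelated α2,3-sialylated probe in another colour pair. If a blocker reduces the cells binding both probes while sparing single-glycan binders, I'll use it, and sort only cells with exactly the two sialyl-Lewis A colours.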